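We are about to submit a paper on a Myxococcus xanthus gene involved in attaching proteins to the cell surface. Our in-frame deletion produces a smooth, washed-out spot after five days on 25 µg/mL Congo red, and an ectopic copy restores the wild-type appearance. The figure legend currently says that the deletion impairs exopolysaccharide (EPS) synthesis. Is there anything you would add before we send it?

Add colony counts with and without Congo red, plus separate calcofluor white and trypan blue plates. Your dose can suppress an envelope mutant's growth and fade its spot despite normal EPS, and the ectopic copy would rescue that as well.

From triplicate dilutions, divide each strain's titer on dye by its dye-free titer. On the other stains, confirm comparable growth and a weak signal from an EPS-deficient control. Keep your legend if the deletion stains weakly with both. If it stains normally but its ratio falls below the parent's, write "Congo red sensitive, with no detectable EPS defect."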